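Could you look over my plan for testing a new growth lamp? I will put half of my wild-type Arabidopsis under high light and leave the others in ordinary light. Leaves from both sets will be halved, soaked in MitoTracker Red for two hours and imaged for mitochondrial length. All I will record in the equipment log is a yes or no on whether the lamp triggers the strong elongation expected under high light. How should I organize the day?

Go ahead with the dye, and organize the day around equal staining times.

A two-hour MitoTracker Red soak does make mitochondria in cut Arabidopsis leaves measure longer than those in unstained reporter leaves. That matters when someone quotes the controls as normal length or calculates the size of a response. Your log needs only a yes or no, and strong high light elongation remains visible above the raised baseline when both groups are stained alike.

1. Prepare one staining solution for both sets, and cut all leaves the same way.
2. Stagger the starts to match your pace at the microscope, alternating between the sets. Practical experience is that longer incubation increases length, so neither set should sit waiting in dye.
3. Image each leaf when its two hours are up, using the same settings and cell layer.
4. Code the files, measure length, and compare the sets plant by plant.

You have no need to make reporter lines for this. If the high light plants have clearly longer mitochondria, enter a yes in the log.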